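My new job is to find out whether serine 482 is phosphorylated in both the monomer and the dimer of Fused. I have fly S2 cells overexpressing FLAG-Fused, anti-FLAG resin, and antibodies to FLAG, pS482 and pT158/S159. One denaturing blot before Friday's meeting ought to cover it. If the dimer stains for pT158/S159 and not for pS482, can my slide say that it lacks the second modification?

It can't. The SDS-resistant Fused dimer conceals pS482 while leaving pT158/S159 detectable, so my positive control would only make a false negative convincing.

I need to free the dimer's subunits, away from the existing monomers they would run with. I'll run the purified protein, excise the dimer by the markers, electroelute and concentrate it, then leave it in 2× SDS loading buffer at −18°C for 4 to 8 days. FLAG will confirm conversion, and I'll probe the freed monomers for pS482. The slide moves to a later meeting.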